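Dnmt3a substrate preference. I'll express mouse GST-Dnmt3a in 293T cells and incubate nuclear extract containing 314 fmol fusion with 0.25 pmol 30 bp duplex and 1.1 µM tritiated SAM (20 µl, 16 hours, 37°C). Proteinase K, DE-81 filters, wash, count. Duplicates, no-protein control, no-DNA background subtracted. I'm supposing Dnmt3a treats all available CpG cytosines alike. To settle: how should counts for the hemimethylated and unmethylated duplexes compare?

Consider what a duplex meets when it enters your tube. If unmethylated, it offers two target cytosines per CpG, and if hemimethylated, only one. At equal DNA amounts, an indifferent Dnmt3a would therefore put about half as much tritium into the hemimethylated duplex, provided labelling scales with available cytosines.

But the duplex is entering nuclear extract from dividing 293T cells, which also contains human DNMT1. To that enzyme, a hemimethylated CpG looks like freshly replicated DNA, and your SAM is all it needs to start work. During the first minutes and hours, it will fill in those sites while largely passing over the unmethylated duplex. Dnmt3a works slowly on both. Even if the enzymes fade overnight, the methyl groups stay, and the filter cannot tell which enzyme added them.

Could overexpression make this negligible? As a rough estimate, DNMT1 on hemimethylated DNA is ten or more times faster than Dnmt3a. At a twentieth of your fusion's abundance, about 16 fmol, it could already erase the twofold difference, and that is a plausible amount in crude extract. Neither control reveals it, since the no-protein tube lacks DNMT1 and the no-DNA tube lacks the duplex it prefers.

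With only 0.25 pmol of duplex, sites may also run out over 16 hours. If both substrates approached completion, you would get 1:2 from capacity alone, whatever the preference. Dnmt3a is slow enough that the unmethylated duplex probably won't get there.

I would therefore expect hemimethylated counts above the predicted half, probably matching or exceeding the unmethylated counts, without that showing any Dnmt3a preference. Purify the fusion on glutathione resin with high-salt washes, blot for DNMT1, and run a catalytically dead fusion prepared identically. Then compare early, linear time points. Under those conditions, your assumption predicts a hemimethylated to unmethylated ratio of about 1:2.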